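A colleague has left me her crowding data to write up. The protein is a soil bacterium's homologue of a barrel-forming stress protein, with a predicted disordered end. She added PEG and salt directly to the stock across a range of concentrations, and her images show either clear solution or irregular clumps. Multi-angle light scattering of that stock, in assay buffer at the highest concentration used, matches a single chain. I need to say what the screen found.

Dismissing these clumps as a false negative would be a hasty mistake. That suspicion belongs to proteins that enter the assay as stable oligomers, whose flexible parts stay tied up until urea or a mutation frees them. Her stock was already single chains, so the free subunit has had its test and a urea premix has no purpose. I will classify each condition from the images as usual and report aggregation without droplets over the range examined, making no claim about other conditions or about cells.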